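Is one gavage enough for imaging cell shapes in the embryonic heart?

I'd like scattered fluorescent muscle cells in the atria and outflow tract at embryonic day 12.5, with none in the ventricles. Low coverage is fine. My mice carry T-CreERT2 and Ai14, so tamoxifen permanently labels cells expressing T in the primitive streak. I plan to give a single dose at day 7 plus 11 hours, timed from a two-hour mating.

The usual approach, one dose for one cohort, fails when an early dose is meant to select early cells. In your strain, dosing at day 6 plus 8 hours catches about a third of the early-departing ventricular lineage and most later atrial and outflow muscle.

Your dose, however, comes at day 7 plus 11 hours, after ventricular progenitors have switched T off. It leaves the ventricles unlabelled and marks, on average, up to a fifth of atrial and outflow muscle. That suits your imaging, so go ahead with the single gavage.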